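A hasty reader, seeing an unchanged cysteine signal, might decide that pyruvate leaves a cell's free cysteine alone. Yet pyruvate binds cysteine reversibly, and the capping reagent used in the assay pulls it loose again. Bound and free are counted together, hiding the fall.

Similarly, magnetic nanoparticles etched by citric acid can seem poor heaters per gram, because the iron assay includes dissolved iron that barely heats. In each case, a total conceals how little of it belongs to the component of interest.

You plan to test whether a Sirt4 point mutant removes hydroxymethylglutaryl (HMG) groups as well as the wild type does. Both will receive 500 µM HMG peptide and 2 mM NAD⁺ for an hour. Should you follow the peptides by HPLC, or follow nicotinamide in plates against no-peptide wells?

Nicotinamide pools two things as well. Productive cleavage of NAD⁺ matches the free cysteine or intact particles, and simple hydrolysis matches the unwanted remainder. Both enzymes could look too active, and a mutant that still cleaves NAD⁺ but seldom finishes could look normal.

HMG peptide itself induces hydrolysis by Sirt4, so your blank wells won't remove it. The little evidence available puts deacylation near 40% of nicotinamide release, compared with about 100% for acetyl peptide. Your mutant's fraction is unknown, so don't assume that the error cancels.

Use HPLC. Quench samples at zero and sixty minutes with equal volumes of 0.5% trifluoroacetic acid, quantify both peptide forms against standards, and compare the enzymes by product formed.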